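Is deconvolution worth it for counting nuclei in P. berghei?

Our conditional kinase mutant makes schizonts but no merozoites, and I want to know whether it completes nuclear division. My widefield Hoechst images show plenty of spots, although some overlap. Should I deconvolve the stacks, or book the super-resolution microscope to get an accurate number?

Plasmodium chromosomes segregate inside an unbroken nuclear envelope, so one nucleus can contain several well-separated DNA spots. Since the final division accompanies segmentation, your mutant could be stuck in exactly that state. Either imaging upgrade would sharpen the spots without telling you which ones share a nucleus.

Call your present measurement "Hoechst foci", and add a count of nuclear bodies on Giemsa thin smears from the same culture and time. Sample until after controls mature. Sort about 100 schizonts per stain and condition into 2–5, 6–10 and over 10, and do this in three independent experiments. Segmented controls should look similar by both stains.

Now compare mutant with control within each stain, watching the top bin. Losing the last division can roughly halve the usual 12–13 nuclei, nearly emptying that bin by Giemsa while leaving it well populated by Hoechst. If flow cytometry also shows normal DNA content, that suggests segregation occurred but the final division did not.

Publish both counts, since this interpretation rests on little direct evidence and Giemsa can undercount crowded nuclei. Spend your microscope booking on a nuclear envelope marker, which can test it directly.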